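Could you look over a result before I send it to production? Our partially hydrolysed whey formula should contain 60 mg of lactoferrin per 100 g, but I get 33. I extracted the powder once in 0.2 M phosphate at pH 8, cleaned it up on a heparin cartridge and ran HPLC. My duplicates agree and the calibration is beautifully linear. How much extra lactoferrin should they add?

First spike this very powder with another 60 mg/100 g, before anyone changes the dose. Your calibration cannot reveal protein lost during preparation.

Extract spiked and unspiked portions twice in warm pH 8 phosphate, pooling each portion's extracts. Percentage recovery is 100 × (spiked result − unspiked result) / 60. Plain phosphate often works well, but laboratories get widely different recoveries from hydrolysed formula, for reasons still untested. If you reach about 90%, keep it.

Otherwise, make fresh phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, and adjust it to pH 6.0 last. This helps release the protein and sequesters calcium, which hinders capture. Include all four additives, since they work best together. Heparin binding tolerates this urea, but recovery with the mixture declines towards pH 8. As you are below 100 mg/100 g, consider two or three extractions.

The recipe rests on one laboratory's evidence, so repeat your spike with it. Even good recovery will not show that lactoferrin denatured during manufacture is being counted.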